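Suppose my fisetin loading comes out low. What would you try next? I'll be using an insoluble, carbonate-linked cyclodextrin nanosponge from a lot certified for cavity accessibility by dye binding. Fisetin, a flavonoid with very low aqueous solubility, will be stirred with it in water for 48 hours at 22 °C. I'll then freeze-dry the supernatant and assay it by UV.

Best answer: Most people would suspect cavities blocked by crosslinking, but your lot's certification covers that. Look instead at how little guest your medium can dissolve. A solid network is probably reachable only by molecules in solution, so the medium that best promotes binding can still be the worst supplier. Water would ration your fisetin, and settled particles would take their share into the discard, making a sound carrier look poor.

Try absolute ethanol and collect the solid. That combination can load about ten times more, though the evidence is limited and each drug needs screening. Confirm that the polymer doesn't dissolve or go gummy. Get the fisetin completely into solution, at 10 mg/mL if it will go, add 5 mg/mL nanosponge, and stir for two days in darkness. Filter, dry for three days at 25 °C, and extract for assay. Include filtered water and 50% ethanol samples, and adopt whichever loads best without leaving surface crystals.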